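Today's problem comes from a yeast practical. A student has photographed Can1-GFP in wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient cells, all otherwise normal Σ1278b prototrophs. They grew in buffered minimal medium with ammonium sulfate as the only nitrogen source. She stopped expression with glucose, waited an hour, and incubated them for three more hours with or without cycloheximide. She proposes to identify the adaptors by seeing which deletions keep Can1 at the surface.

Can she read her mutants that simply? Recall when such a comparison misleads. In cells grown on proline, limited evidence indicates that cycloheximide internalises Can1 without Art1 or Bul1/2, so every adaptor looks dispensable. But her cells had ammonium alone. That also means there was no arginine, lysine or histidine in the medium to draw in Art1. Her plan is sound, and she should analyse the pictures she has.

For each cell, she draws one ellipse enclosing the plasma membrane and a concentric one just within it. She divides the mean intensity of the ring by the mean intensity of the interior. Then she compares treated with untreated cells, strain by strain. A lower ratio means endocytosis, and a deletion that prevents the decrease identifies a required adaptor. The Rsp5-deficient cells show her what a blocked response looks like.

You would expect art1Δ to resemble the wild type, and both strains lacking Bul1/2 to keep their bright rims. If so, she can conclude that the response on ammonium requires Bul1/2.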